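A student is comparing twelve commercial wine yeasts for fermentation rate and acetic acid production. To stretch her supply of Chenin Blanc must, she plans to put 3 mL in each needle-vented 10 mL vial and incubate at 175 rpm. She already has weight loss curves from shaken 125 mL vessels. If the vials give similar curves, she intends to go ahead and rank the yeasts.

**1. Would matching curves justify her ranking?**

No. Mean CO2 release can match while shaken 3 mL cultures accumulate acetic acid and acetaldehyde far beyond ordinary wine, which holds roughly 0.2–0.6 g/L and 20–80 mg/L respectively. Excess oxygen is the likely cause.

**2. Is raising the fill to 5 mL enough?**

She should also stop the shaker. Shaking 5 mL tends to depress acetic acid and still widens the scatter between replicates, which blurs strain differences. Of the options tested, 5 mL standing still repeats best.

**3. How can she verify that choice?**

Findings vary between labs, so she should run four yeasts, six vials apiece, under each candidate condition. Once sugar is below 1.5 g/L, she compares end products with the ranges above. For each trait, she computes 100 × standard deviation / mean within each yeast and averages over yeasts. She adds these coefficients of variation into one kinetic total and one metabolite total, and chooses the condition where they are smallest.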